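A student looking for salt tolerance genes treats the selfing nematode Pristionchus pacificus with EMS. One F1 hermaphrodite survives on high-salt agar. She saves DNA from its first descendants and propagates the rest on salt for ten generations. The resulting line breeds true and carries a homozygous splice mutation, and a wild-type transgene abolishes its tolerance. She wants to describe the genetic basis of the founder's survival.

Question 1. What does the rescue leave unexplained?

It suggests a recessive loss of function, yet the founder presumably carried only one mutant copy. A second heterozygous mutation in the same pathway may have helped it survive. This is called nonallelic noncomplementation.

Question 2. Why might the present line lack that second mutation?

Once splice homozygotes survive unaided, the partner is dispensable. If partner homozygotes leave no offspring, carriers make up 2/(2^n + 1) of fertile animals after n selfing generations, or about 0.2% after ten. Selection and linkage can slow this decline.

Question 3. What should she do next?

Above all, she should sequence the saved DNA and the parent, retaining heterozygous variants, including those that are scarce, lie in essential genes or have since vanished. She should also rebuild the splice allele. If one copy reproduces the founder's tolerance, no partner is needed. If it does not, she should test mapped candidates as double and single heterozygotes on the original salt concentration. Nobody knows how often partners are lost, so this test matters.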